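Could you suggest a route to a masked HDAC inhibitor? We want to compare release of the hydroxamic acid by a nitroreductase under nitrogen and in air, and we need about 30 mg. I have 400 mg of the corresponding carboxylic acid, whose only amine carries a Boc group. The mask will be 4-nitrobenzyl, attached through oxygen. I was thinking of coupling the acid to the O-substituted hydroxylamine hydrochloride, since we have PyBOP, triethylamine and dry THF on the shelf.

Go ahead with that coupling. The route becomes a poor choice when the mask is 1-methyl-2-nitroimidazol-5-ylmethyl, whose hydroxylamine is unstable. That group is better installed by alkylating a preformed hydroxamic acid. Your mask is 4-nitrobenzyl, and its hydroxylamine hydrochloride is an ordinary, storable reagent. Using it also fixes the attachment through oxygen.

As a starting point, dissolve the acid in dry THF with 1.1 equivalents of PyBOP and 3 equivalents of triethylamine, which allows for neutralizing the salt. Add 1.2 equivalents of the hydroxylamine salt and stir at room temperature, following consumption of the acid by TLC or LC-MS. Work up and purify by chromatography. A yield of roughly 60–90% is reasonable, although you should try a small portion first.

Take off the Boc group with trifluoroacetic acid and triisopropylsilane in dichloromethane, then purify on a reversed-phase column and confirm the product by NMR and mass. Before adding enzyme, run an HPLC trace of the stock so that any free inhibitor already present is not counted as release.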